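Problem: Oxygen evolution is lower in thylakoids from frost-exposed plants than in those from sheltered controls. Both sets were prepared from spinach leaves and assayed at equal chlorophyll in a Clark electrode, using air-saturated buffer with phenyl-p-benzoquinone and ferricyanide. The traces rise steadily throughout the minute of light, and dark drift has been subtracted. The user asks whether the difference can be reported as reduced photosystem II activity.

These thylakoids come from spinach, so the ordinary reading holds. Air-saturated buffer misleads with conifers such as pine, whose thylakoids consume oxygen in the light despite added acceptors, particularly after cold acclimation. Those samples need nitrogen purging to zero oxygen before and just after they enter the chamber. Spinach lacks that strong uptake, and purging makes little difference to it. Keep the present assay, express the drift-corrected initial slopes per unit of chlorophyll, and compare biological replicates. Report a consistent decrease as lower photosystem II activity in the frost-exposed preparations.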